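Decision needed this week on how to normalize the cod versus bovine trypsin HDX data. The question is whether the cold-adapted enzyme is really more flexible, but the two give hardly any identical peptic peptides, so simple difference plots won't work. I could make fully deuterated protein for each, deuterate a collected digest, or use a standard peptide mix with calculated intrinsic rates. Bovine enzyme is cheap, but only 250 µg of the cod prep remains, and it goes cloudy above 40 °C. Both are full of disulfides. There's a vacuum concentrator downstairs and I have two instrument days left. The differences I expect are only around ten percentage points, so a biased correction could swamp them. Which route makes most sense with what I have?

I'd deuterate a collected digest of each enzyme. That gives peptide-specific corrections without heating, autolysis or incomplete unfolding. Standards with calculated rates are too approximate for ten points.

Digest about 30 µg of each using your usual TCEP quench, desalt, dry, and exchange at your labeling D2O fraction, mildly acidic, until uptake plateaus. Run triplicates through the identical quench and LC.

The main bias is that free peptides experience digestion differently, including being cut again. Spend day one measuring that against intact bovine trypsin, fully deuterated in acidic guanidine with TCEP. If they agree within two or three points, run cod on day two. Otherwise, use that intact protocol for both at room temperature. Near neutral pH, trypsin may cleave itself even in 6 M guanidine. If you must work there, prepare controls with and without PMSF pretreatment, since PMSF can hide the catalytic peptide.

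Compare aligned regions, allowing for sequence differences in intrinsic exchange rates.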